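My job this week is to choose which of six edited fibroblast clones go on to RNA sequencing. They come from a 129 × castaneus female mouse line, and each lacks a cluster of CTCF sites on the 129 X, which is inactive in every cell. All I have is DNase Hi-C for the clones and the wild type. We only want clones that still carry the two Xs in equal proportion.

Plain coverage is tempting, but cis pairs pad the inactive X's total. If these deletions alter folding, the padding may grow, and scaling to wild type would leave some behind. That means using trans pairs only.

From each deduplicated library I'll take pairs bridging two chromosomes (both MAPQ ≥ 30, no X–X), reading each end's allele from its own SNPs. My score is 129/castaneus on X over 129/castaneus on the summed autosomes, minus outliers. I'll shortlist clones within autosomal scatter of 1, then karyotype them, since this approach is only lightly tested.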